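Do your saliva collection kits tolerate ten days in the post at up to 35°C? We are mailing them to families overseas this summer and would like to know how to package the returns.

Ten days at up to 35°C should be fine for DNA in a saliva kit with stabilising solution, provided the saliva is fully mixed with it. Please send us the product name and lot number so we can confirm the limits for your kit, including unused kits on the outward journey, which can have a narrower storage range. RNA kits and plain tubes need separate advice.

For returns, put each tightly capped tube in its own sealed specimen bag with enough absorbent material for the whole contents, then in a rigid box. No ice is needed. Samples unlikely to contain pathogens can normally travel marked "Exempt human specimen", while suspected infectious samples need UN3373 packaging. Check each country's export rules and your import requirements, and include a prepaid label and completed customs declaration. Use a tracked courier where the post is unreliable or refuses specimens.

Collection mistakes cause more failures than heat does. Ask families not to eat, drink, smoke or chew gum for 30 minutes beforehand, to fill to the line excluding bubbles, and to release the stabiliser and shake as instructed. They should post from a counter, since outdoor postboxes can get much hotter than the air.

Label each tube for its family member beforehand to prevent swaps, and include a spare.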